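Dear student,

Established stocks carry changes that nobody chose, and our experiments get blamed for them.

Wheat geneticists locate DNA markers by seeing which vanish when a chromosome's end is missing. One standard line, 1AL6, keeps some that it should have lost, possibly on another chromosome, so those markers get mapped too near the centromere.

Virologists compare a mutant with a repaired copy. Both can be correct at the gene of interest yet differ elsewhere, through mutations fixed during handling, whose effects are credited to that gene. In both fields, one verified feature vouches for a whole genome. Now to your question.

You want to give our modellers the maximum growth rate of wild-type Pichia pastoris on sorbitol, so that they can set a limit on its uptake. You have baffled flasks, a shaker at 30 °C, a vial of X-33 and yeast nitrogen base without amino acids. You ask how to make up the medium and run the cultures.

Your strain's reputation also rests on one feature. Passing a selection shows that a function exists, but says little about its speed or about other genes. X-33 was selected from the histidine-requiring GS115 for growth without histidine. That is your shortened chromosome, or your repaired gene. Behind it lie a defective His4 enzyme (C557G) and over 70 other inherited mutations. Without histidine it grows slowly, and the modellers could mistake that for poor sorbitol uptake.

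For their wild-type figure, order the unmutagenized ancestor, Y-11430 (CBS7435). If you also measure X-33, put 40 mg/L filter-sterilized L-histidine in both preculture and culture, and accept that dose only if doubling it brings no gain. Unlike the virologist, you can feed away one defect, but the others remain, so report that rate as X-33 with histidine.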